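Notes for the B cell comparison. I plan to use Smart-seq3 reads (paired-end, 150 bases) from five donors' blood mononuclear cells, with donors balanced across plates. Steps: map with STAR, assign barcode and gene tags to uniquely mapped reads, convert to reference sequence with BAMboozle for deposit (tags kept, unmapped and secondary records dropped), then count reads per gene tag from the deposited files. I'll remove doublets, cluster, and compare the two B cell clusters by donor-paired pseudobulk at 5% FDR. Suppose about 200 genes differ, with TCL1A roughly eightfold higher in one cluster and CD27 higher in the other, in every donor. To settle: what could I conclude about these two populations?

I could conclude that these are two transcriptionally distinct B cell populations, reproducible across the five donors, and that they are very probably naive B cells (TCL1A high) and memory B cells (CD27 high).

The step to think through is counting from the deposited files. BAMboozle rewrites sequences and can shift read ends, so could it add noise that creates or hides differences? For that to happen, reads would have to move between genes or cells, or be lost from the count. Here the barcode and gene tags are assigned from the original alignments and kept through conversion. The counting reads those tags, so a corrected base or a shifted end leaves each read with the same cell and gene. The unmapped and secondary records that are dropped would not have contributed to a count of uniquely mapped reads. The count matrix should therefore be essentially the one I would get from the original files, and conversion cannot account for an eightfold difference.

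The design supports the biological reading. Pseudobulk makes the donor the unit of replication, pairing removes baseline differences between people, and balancing keeps donor separate from plate. A large difference in the same direction in all five donors, in established markers that point opposite ways, is what the naive and memory compartments of blood should give.

I'll label the TCL1A-high cluster as naive, which will include any transitional cells, and the CD27-high cluster as memory, which can include both switched and unswitched cells. I expect IGHD, FCER2 and IL4R to be among the genes higher in the first, and TNFRSF13B and the switched heavy-chain constant genes to be higher in the second. I'll report the roughly 200 genes as the markers distinguishing these clusters, with fold changes and per-donor values, and run the pipeline as planned.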